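Anyone mapping DNA binding sites with a nuclease tethered to a protein would assume that a shorter tether gives sharper cuts. I read that it can abolish cutting instead, probably because the nuclease no longer reaches the DNA. The protein then looks like a nonbinder.

Plant virologists can be fooled too. Small RNA sequencing can miss a virus infecting most plants in a pool, possibly because the plants' defences chop little of it into fragments. Both methods need a second event before the first becomes visible.

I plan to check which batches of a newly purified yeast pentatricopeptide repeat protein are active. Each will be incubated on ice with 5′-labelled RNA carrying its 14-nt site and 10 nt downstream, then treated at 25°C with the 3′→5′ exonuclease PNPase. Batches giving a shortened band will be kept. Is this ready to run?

My test also asks for two things, and anything that manages only the first will score as dead. Binding corresponds to occupancy or infection, while halting a moving enzyme is the added demand, like reaching DNA or making fragments. I could throw away good protein.

A 3′ tail can let PNPase digest straight through a bound site, probably by getting under way and dislodging the protein. For one yeast protein, 8 nt is apparently enough. So, unlike the tether, my RNA needs shortening. Labs report mixed results, and I should compare both designs on one batch first.

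I'll end the test RNA 0–1 nt after the site, with a 3′ hydroxyl, and score full-length survival against a lane without PNPase, accepting partial protection. With BSA replacing my protein, it should disappear. Any boundary mapping gets a separate tailed RNA and the exonuclease Dis3.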